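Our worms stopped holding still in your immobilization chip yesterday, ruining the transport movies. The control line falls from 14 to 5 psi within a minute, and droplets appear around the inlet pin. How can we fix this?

The control line is almost certainly leaking at the inlet pin, so the membrane no longer presses hard enough to hold the worms. Vent the line, dry the area, then repressurize while watching under a dissecting scope to see where the first droplet forms.

1. Liquid welling up around the pin means a loose fit or stretched port, which is likeliest. Depressurize, clean and dry the pin, and reseat it straight, stopping short of the glass. Replace a bent pin, or try a slightly wider one.
2. Liquid at the tubing joint means the tubing has stretched. Cut off the last centimeter and refit it.
3. Liquid from a split beside the pin means torn PDMS. Dry it, apply fresh 10:1 PDMS around the inserted pin, and cure at about 65°C for two hours.
4. Liquid spreading between layers means the bond has failed, and you need a new chip.

Afterward, refill the line with water and purge air at low pressure. Raise it to 14 psi and confirm that it holds for ten minutes, then test a worm. Avoid turning up the supply to compensate, which can enlarge a tear, and tape the tubing to the stage so it can't lever the pin.

If you must image today, use 10% agarose pads with 0.1 µm polystyrene beads, with controls mounted the same way. Avoid levamisole as a stopgap, since it can raise the fraction of mitochondria moving, even in the chip, so you couldn't pool those movies with drug-free ones.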